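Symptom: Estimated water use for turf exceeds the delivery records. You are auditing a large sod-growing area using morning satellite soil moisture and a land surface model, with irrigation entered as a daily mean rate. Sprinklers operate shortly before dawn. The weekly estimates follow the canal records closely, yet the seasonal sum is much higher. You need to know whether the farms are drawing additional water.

Possible cause: The daily mean rate turns a brief soaking into an all-day trickle. This can lower modeled moisture overall, as well as changing its daily cycle, and the fit responds by adding water. An offset of 0.01 cm³/cm³ may change the estimate by 20% or more. Totals can run about 50% high with near-perfect weekly correlation.

Check: Results elsewhere are inconsistent, so test this with your own turf and soil settings. Run one seasonal amount twice, once before dawn and once continuously. Subtract the continuous run's mean moisture at overpass times from the predawn run's. Perturb the amount to get S = Δmoisture/Δirrigation, and divide the difference by S. A result close to the unexplained excess points to timing.

Fix: Enter the controllers' actual days and hours for all candidate amounts, and refit. If those are unavailable, try several credible programs and give the spread.

If the excess remains: Look for a model–satellite offset over similar unwatered grass. Do not rescale the observations to an unirrigated model's climatology, because that removes the signal you need.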